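An organism can have its obvious food and still lack something it needs, and the shortage is then mistaken for biology.

Fly larvae abandon yeast paste containing *Erwinia* bacteria when it sits on nutrient agar, but stay when it sits on plain agar. The bacteria probably need fresh nutrients to make their repellent. Every plain plate gives the same misleading answer.

Mouse pups separated from their mothers and weaned early show raised stress hormone on recovery gel, but remain near normal on moistened chow. Poor nutrition possibly accounts for the apparent separation effect. In both cases, the food shapes a result credited to something else.

**Exercise**

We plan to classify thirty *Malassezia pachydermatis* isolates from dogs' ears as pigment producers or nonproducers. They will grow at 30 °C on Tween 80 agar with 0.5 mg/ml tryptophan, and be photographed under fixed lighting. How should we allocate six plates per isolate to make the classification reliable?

**Solution**

All six plates would share one meagre recipe, so any shortage would be repeated six times. Tryptophan corresponds to the yeast paste, and the base to the plain agar beneath it. Producers could be consistently scored as negative.

In the related *M. furfur*, Tween 80 agar can make capable strains look weak at this dose, possibly because it has no added sulfur. For *M. pachydermatis* this is only a suspicion, so first pilot several isolates on that agar, peptone-free mDixon, and a glucose, salts and lipid medium containing sulfate. Browning only on the latter bases would confirm the problem. If both support growth, assign each isolate three plates of each, two with tryptophan and one without. Reserve "low producer" for isolates that grow comparably yet stay pale on both.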